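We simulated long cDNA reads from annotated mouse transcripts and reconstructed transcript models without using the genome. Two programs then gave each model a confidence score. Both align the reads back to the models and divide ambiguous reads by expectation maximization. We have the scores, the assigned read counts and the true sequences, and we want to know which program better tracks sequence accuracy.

Expectation maximization makes the models compete for reads. A read's share for model i is proportional to aᵢLᵢ, its estimated abundance times the read's likelihood under it. Suppose model B lies inside model A. Reads unique to A raise A's abundance, which raises its share of the common reads at the next iteration. B can end with nothing and score at the bottom, however correct its bases.

Alignment accuracy ignores redundancy, so a pooled correlation mixes the handling of such models with the grading of the rest. That mixture can decide the winner, and the comparison must separate the two.

Match models to transcripts by reciprocal best alignment, counting unmatched models separately. Compute F = 2PR/(P + R), where P and R are correct bases over model length and transcript length. Flag each program's bottom band, and confirm that its accurate members are contained and nearly readless. Calculate both Spearman correlations on all matched models, then without those flagged by either program. Report both analyses, with counts and paired bootstrap intervals for the differences. Declare a winner only if they agree.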